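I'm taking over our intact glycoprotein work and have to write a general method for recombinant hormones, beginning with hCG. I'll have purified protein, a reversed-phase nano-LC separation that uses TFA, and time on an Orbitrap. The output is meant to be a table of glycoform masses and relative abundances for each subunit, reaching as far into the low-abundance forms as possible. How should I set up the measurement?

A glycoform sprayed from TFA reaches the analyser partly as acid adducts, and mild activation in the collision cell can remove most of them. That gives me my starting point: All Ion Fragmentation (AIF) at the lowest energy. For hCG in 0.05% TFA on an Exactive Plus, 10 eV brings the adduct-to-parent ratio of the main alpha forms down about tenfold, with around six times more parent signal. I can't assume that for another model or hormone, so each gets its own check.

Would something simpler do? Going down to 0.025% TFA keeps the subunits apart and helps sensitivity, but the adducts stay. Making half the acid difluoroacetic acid (DFA) doesn't get rid of them either. In-source collision-induced dissociation can do nothing at its top setting, though that evidence is narrow and it works on some other glycoproteins.

So I need three runs of a single sample: no dissociation, in-source dissociation and minimum-energy AIF. I won't touch the column or source between them.

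In each, I'll pick the same large, medium and small glycoform peaks and note their heights. Then I'll measure the adducts at offsets of n × 113.993/z, for one to three acids at charge z, and divide by the parent height.

Because my table reports abundances, I also have to see whether activation moves the distribution towards fewer sialic acids. AIF hasn't been cleared on that point. The untreated run is my reference, since steps of 291.095 Da are present naturally.

My fallback is AIF with 0.05% DFA and no TFA. With hCG, this leaves hardly any adducts and reveals more glycoforms, but the subunits overlap somewhat. Using 0.1% separates them again while sacrificing some weak forms. I'd need offsets of n × 96.002/z and fresh charge states, about one higher.

If the untreated run is clean and strong enough, I'll leave it alone. Otherwise I'll write in the best mode that keeps the distribution intact, adding the DFA switch only where adducts still interfere and overlap is tolerable.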